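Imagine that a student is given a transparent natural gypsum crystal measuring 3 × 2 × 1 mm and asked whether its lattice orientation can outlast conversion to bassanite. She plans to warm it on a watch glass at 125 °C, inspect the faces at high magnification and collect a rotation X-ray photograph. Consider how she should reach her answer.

Would parallel needles or X-ray rings settle the matter?

Neither would. Millimetre gypsum can show both at once. Needles describe surface shape, while rings describe the average over the illuminated volume and cannot exclude local inheritance.

What should she do instead?

She should grind the gypsum to micrometre grains before heating it for 1 hour at 130 °C, then record electron diffraction from areas of about 400 nm in several grains. Her dose limit is about 3,400 electrons/Å² at 200 kV, since overexposure yields insoluble anhydrite and calcium oxide. She should reject any pattern with calcium oxide rings, or any [010] pattern that has lost its weak h0l spots with odd l.

What could she conclude from single-crystal bassanite patterns?

They would match the known behaviour of one pure natural gypsum and support topotaxy, meaning inherited lattice orientation. They would not establish an orientation relationship, which takes before-and-after indexing of the same grain. As grinding might change how the reaction proceeds, she should claim support for topotaxy in small grains only.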